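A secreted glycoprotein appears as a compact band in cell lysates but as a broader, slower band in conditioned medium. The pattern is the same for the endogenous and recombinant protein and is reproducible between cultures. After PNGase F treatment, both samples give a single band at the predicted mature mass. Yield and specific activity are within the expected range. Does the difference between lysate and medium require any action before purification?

No action is needed, as this is the normal pattern for a secreted glycoprotein. The lysate mainly contains newly made protein in the ER, whose fairly uniform high-mannose glycans give a compact band. Golgi processing then produces a mixture of larger, often sialylated glycans, so the secreted protein runs more slowly and broadly.

The collapse to one band of the predicted mass after PNGase F shows that N-glycans account for the difference, and the matching endogenous pattern and normal activity support a healthy product.

Purify from the conditioned medium as planned. Glycoforms may broaden the peak on ion exchange, so pool fractions by activity and purity rather than band sharpness.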